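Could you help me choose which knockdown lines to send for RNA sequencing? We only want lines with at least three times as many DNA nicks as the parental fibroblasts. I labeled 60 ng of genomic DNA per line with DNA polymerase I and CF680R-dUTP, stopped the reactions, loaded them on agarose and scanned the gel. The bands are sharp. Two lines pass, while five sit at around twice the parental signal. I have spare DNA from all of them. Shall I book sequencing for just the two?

Hold the booking, because some of those five may qualify. CF680R-dUTP stocks can carry fluorescent impurities that travel with genomic DNA, even when the band looks sharp. This inflates every lane and compresses your ratios. If background equals the true parental signal, a real threefold increase reads as twofold.

1. Relabel the spare DNA. Include no-polymerase and no-DNA controls with the full amount of dye.
2. Put every stopped reaction through a P30 gel-filtration spin column before loading. This is the essential change, since the column holds back small molecules and lets DNA pass.
3. Run unpurified duplicates of the controls too, as the size of this background is poorly documented. The purified controls should be almost blank. If they are not, purify again.
4. Measure the recovered DNA and run dye standards in the gel. Dye per microgram is (sample intensity − no-polymerase intensity) / (calibration slope × micrograms in the band).
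5. Confirm linearity with mixtures of heavily nicked and parental DNA at constant mass.

Then divide each line's value by the parental value and apply your cutoff.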